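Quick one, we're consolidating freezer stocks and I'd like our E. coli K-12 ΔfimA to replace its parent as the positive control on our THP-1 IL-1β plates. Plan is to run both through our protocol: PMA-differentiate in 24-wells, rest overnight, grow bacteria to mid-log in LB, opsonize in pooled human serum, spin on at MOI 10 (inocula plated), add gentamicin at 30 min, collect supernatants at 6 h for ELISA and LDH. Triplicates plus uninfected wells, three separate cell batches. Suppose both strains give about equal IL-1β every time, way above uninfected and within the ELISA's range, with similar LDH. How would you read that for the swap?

A positive control has to show that the cells can make and release IL-1β and that the assay can detect it. The question is whether losing type 1 fimbriae weakens any step between the culture tube and that signal.

Attachment is the obvious candidate, since fimbriae help bacteria bind macrophages. Here, however, centrifugation brings the bacteria onto the cells, and serum opsonins provide uptake through complement and Fc receptors. The parent may also be only sparsely fimbriated in mid-log LB. Equal responses are therefore plausible. They would say little about the role of fimbriae in inflammation, but the swap does not depend on that.

The delivered dose could also differ, because K-12 lacks O antigen and is vulnerable to complement. Both strains share that weakness and meet the same serum pool, while the plated inocula check for unequal dosing. Bacteria killed by serum or gentamicin still supply LPS and other stimulatory material, which deleting fimA should leave essentially intact.

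At the readout, a false match could arise from PMA-driven background or a saturated ELISA, but signals far above uninfected wells and within the assay's range argue against both. Dying cells can spill pro-IL-1β, which some ELISAs partly detect, yet similar LDH makes it unlikely that one strain matches the other through extra lysis. The cells themselves might be near their maximum response at MOI 10. That could hide a modest difference in potency, but it is acceptable in a positive control used at that same dose.

Agreement across three cell batches would make it very likely that ΔfimA is a suitable replacement under this protocol. None of these risks warrants a change, so run the comparison as planned and make the swap if the results come out as described.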